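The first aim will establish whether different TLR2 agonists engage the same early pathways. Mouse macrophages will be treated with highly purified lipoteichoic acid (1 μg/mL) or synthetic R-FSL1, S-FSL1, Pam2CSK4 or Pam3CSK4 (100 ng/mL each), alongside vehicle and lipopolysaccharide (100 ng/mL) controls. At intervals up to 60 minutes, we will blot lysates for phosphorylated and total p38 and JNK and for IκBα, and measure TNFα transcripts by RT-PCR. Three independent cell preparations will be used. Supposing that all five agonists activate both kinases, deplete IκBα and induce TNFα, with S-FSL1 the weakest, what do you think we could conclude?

Kinase phosphorylation, IκBα loss and TNFα induction are also what lipopolysaccharide produces through TLR4, so it is reasonable to ask whether endotoxin in the ligands could account for the shared response. Four of the five, however, are chemically synthesised and have no bacterial source. At 100 ng/mL, they would need roughly 0.1 to 1% endotoxin by mass to deliver a clearly stimulatory 0.1 to 1 ng/mL, which is implausible for such material. The lipoteichoic acid is highly purified and comes from Gram-positive bacteria, which make no lipopolysaccharide, and any residual lipoprotein would itself act through TLR2. These are well-established agonists at ordinary doses, so contamination or another receptor is not a credible explanation for the pattern.

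The design also suits the question. Vehicle sets the baseline, lipopolysaccharide confirms that the cells respond, total kinase blots separate phosphorylation from abundance, and an hour covers these early events. The weaker response to S-FSL1 is informative because it has the same mass and composition as R-FSL1, and it fits stereoselective recognition of the lipid-bearing glycerol group.

With agreement across three preparations, you could conclude that all five agonists, spanning both TLR2/6 and TLR2/1 ligands, engage the same early p38, JNK and canonical NF-κB pathways and induce TNFα transcripts, with S-FSL1 the least active at the doses tested.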